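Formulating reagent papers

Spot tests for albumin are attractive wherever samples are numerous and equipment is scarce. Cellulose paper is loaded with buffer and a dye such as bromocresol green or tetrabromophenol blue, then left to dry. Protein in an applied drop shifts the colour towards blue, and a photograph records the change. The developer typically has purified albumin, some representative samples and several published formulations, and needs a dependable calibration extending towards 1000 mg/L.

The most useful adjustment is to raise the buffer about one pH unit above those formulations. Staying below the dye's solution pKa preserves a yellow blank, yet on paper it can sacrifice a two- to threefold gain in slope.

For bromocresol green, begin with 2.5 mM dye in 10 mM citrate at pH 5. For tetrabromophenol blue, use 5–10 mM dye and 100–250 mM citrate at pH 4, dried in separate applications.

In a single session, prepare triplicate calibrations at that pH and one unit to each side. Measure the red channel at 15 minutes. Judge them by slope, linear range and detection limit, which is 3.3 times the intercept's standard deviation divided by the slope magnitude.

Next, vary the citrate concentration. Too much can flatten or curve the calibration, while too little lets buffered samples read falsely high. Compare standards in saline and in sample matrix, confirm with spikes, and revisit pH after large changes.

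These starting points have a narrow evidence base and should not be assumed for other supports or dye chemistries.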